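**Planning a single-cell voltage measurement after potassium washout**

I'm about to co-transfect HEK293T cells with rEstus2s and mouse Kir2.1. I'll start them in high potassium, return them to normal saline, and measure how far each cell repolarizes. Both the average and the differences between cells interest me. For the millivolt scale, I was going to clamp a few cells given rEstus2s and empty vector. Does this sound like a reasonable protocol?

**Best answer**

Make one change first: introduce A79W into the sensor's S1 helix.

Overexpressed mouse Kir2.1 takes roughly 15–30% off the rEstus2s response and moves the midpoint to more positive voltages. An empty-vector calibration will therefore put your cells on the wrong scale. The loss is also very uneven, so some of your apparent biological variation would come from the indicator.

A79W virtually removes this interference, while slowing the sensor slightly. Transfect each 35-mm dish with 0.5 µg of rEstus2s-A79W and 0.5 µg of channel DNA, and make your calibration with the mutant sensor.

That protection is not established at other doses, in other cell types or with Kir2.1 from another species. If you depart from the recipe, or cannot mutate the sensor, do this first:

1. Set up sensor plus channel alongside the same amount of sensor plus empty vector.
2. Image several cells from each group under clamp from −120 to +80 mV. Make sure the co-transfected cells have channel current, and don't skip strong expressers.
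3. Compare response size, midpoint and scatter. If all agree, keep the setup.
4. If they don't, substitute Kir2.1-V302M, which does not conduct. The interference needs no current, so distortion that survives calls for a different sensor or channel and another comparison. If it goes away, check clamp quality and whether V302M is expressed.

These steps reveal interference, though they cannot tell you how it arises.

If the original sensor fails and any hyperpolarizing channel would do, try chicken Kir2.2, rat Kir1.1 or human TASK3 at the same dose. They cost the related rEstus-NI about a tenth of its response at most. Recheck with your sensor and measure resting potential, since their suitability for setting it is not established. With both constructs fixed, you can try calibrating at matched Kir2.1 expression, an unproven fallback that leaves the scatter.

Since you care about individual cells, make the A79W mutant.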